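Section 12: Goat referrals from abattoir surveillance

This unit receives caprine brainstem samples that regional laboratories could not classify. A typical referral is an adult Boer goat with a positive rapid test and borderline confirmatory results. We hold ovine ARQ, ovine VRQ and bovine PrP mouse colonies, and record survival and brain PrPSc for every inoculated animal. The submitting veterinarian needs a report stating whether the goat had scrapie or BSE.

1. Use one homogenate across all three colonies, with both reference agents in each. Lines need their own baselines because even those with matching PrP sequences can blot differently.
2. Read every positive brain individually as 19K, 21K or mixed. BSE sometimes produces 21K and scrapie can produce 19K, so no single band decides.
3. Disregard negatives lost before day 100, since they had too little time to become positive.
4. Obtain each colony's efficiency by multiplying the proportion positive by a speed factor, capturing both frequency and pace of disease. For positives averaging under 200, 300, 400, 500 or 600 days, take the first applicable factor of 1.00, 0.83, 0.67, 0.50 or 0.33. Otherwise use 0.17.
5. Treat VRQ finishing strictly last as BSE-like, because BSE transmits comparatively poorly there. This is the central test.
6. Inspect bovine PrP blots, where dominant diglycosylation corroborates BSE.
7. Rule BSE out only when ranking and blots jointly indicate scrapie. Discordance or universally poor transmission is inconclusive, as low titre can skew rankings.
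8. Review the references each time, because validation is sparse and does not cover mixed infections.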